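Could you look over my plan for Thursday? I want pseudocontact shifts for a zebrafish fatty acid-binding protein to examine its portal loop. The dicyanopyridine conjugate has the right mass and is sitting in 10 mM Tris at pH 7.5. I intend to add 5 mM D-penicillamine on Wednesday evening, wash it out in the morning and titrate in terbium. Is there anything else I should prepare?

Weigh out much more penicillamine, and make a NaCl stock. Your mixture is unlikely to finish the tag, because this condensation needs salt and is much more sluggish than similar cyanopyridine reactions. Under roughly 100 mM aminothiol, it tends to get only halfway even with salt present.

On Wednesday, make the reaction **300 mM in NaCl and 0.5 M in penicillamine**, with 50 µM conjugate, 50 mM Tris-HCl and 10 mM TCEP. Set the pH to 7.5 and leave it for 30 minutes at 25 °C.

Get a mass that afternoon. You want 264 Da above your present conjugate, whereas 132 Da indicates a single addition. The salt guidance rests on limited experience with cysteine, so this check matters. If conversion falls short, verify those two concentrations before allowing more time.

Once the tag is complete, switch to your low-salt buffer. On Thursday, quantify at 280 nm with an extra 5400 M⁻¹ cm⁻¹ for the tag, and stop at about 0.6 equivalents of terbium to limit broadening and precipitation.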